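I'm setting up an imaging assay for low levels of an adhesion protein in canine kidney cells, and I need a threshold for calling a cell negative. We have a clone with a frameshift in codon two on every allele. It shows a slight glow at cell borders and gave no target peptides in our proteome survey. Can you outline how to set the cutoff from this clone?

Test the clone first, or your cutoff may discard real positives. Frameshifts this early can leave up to about a tenth of normal protein, even with many out-of-frame ATGs before the next usable start and no peptides in a survey. That amount is known from just one protein, so check yours.

Generate a separate whole-gene deletion, confirming its structure and lack of mRNA. Stain it together with the clone and parental cells. Mean unsaturated intensities give the leftover fraction as (clone − deletion)/(parental − deletion). Base your cutoff on the deletion, and regard the glow as possibly real until then.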